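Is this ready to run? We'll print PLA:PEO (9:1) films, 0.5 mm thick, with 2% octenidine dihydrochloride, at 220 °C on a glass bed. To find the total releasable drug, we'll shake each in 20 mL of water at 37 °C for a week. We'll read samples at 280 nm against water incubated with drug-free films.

Many would query absorbance from leached polymer, but your blanks cover that. I'm less comfortable with assuming that what leaves the printer dissolves like what went in. Whenever processing makes a compound harder to dissolve, release can stall for lack of capacity in the bath, which looks just like entrapment.

Your films are likely to give under 1% in water, and you'd record as locked away a dose that can nearly all come out.

Make one change before starting. Heating to around 220 °C can leave this drug sparingly water-soluble, though still antimicrobial, possibly through HCl loss, so the main medium should be 2 wt% Tween 20. Give some powder your extrusion heat plus five minutes at 220 °C, and measure its solubility in that medium at 37 °C. Confirm that 20 mL could dissolve three times a film's load, and increase the volume if not. Then run Tween and water side by side, each with its own standards and blanks.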